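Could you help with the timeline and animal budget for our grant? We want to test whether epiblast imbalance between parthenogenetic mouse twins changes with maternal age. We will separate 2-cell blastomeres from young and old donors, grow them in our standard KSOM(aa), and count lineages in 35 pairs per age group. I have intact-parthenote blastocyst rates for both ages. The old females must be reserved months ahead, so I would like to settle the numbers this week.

Make a culture pilot your first milestone, because the budget depends on it. KSOM(aa) may yield very few parthenogenetic twins despite supporting intact parthenotes and fertilized twins, so your rates cannot set the order. Start with SAGE 1-Step, a commercial single-step human IVF medium, and compare it with GM501 on roughly 25 split parthenotes each from shared activations. Check both ages, since the evidence is from one laboratory. Choose one medium, then divide 35 by each age's lower confidence bound for the two-blastocyst fraction, and allow for activation, splitting and imaging losses.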